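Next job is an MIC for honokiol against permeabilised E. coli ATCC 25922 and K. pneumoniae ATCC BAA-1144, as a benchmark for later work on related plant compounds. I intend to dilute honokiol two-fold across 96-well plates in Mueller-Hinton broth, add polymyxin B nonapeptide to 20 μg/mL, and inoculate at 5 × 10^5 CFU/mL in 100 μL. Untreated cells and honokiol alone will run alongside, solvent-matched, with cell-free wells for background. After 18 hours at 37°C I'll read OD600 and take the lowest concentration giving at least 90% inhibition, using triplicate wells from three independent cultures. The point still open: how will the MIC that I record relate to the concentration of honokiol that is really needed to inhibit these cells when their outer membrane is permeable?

If your MIC proved wrong despite good controls, I would first look at the nonapeptide, since neither untreated cells nor honokiol alone would reveal inhibition by it. However, it lacks polymyxin B's fatty acyl tail and has very little antibacterial activity against E. coli and Klebsiella, generally needing far more than 20 μg/mL. It is unlikely to approach 90% inhibition. Growth at your lowest honokiol concentrations would confirm this, as would a few peptide-only wells.

The other unseen step is delivery. Honokiol is hydrophobic, so some could bind to plastic or precipitate, leaving less dissolved than you added. Roughly half would have to disappear to shift the result by a full dilution. That becomes a concern at high concentrations with visible cloudiness, but is less likely at the few to low tens of μg/mL where I would roughly expect permeabilised cells to respond. Modest binding is part of any nominal broth MIC.

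That leaves the dilution spacing. You can only record a concentration you tested, so the endpoint rounds upwards, and replicates on the same series share that rounding.

Your MIC should therefore be a sound benchmark, with the real 90% inhibitory concentration under these conditions lying between half the recorded value and the value itself. A reading of 16 μg/mL, for example, means more than 8 and at most 16. Report it as the MIC with 20 μg/mL nonapeptide, and use finer steps within that interval if you need to distinguish related compounds differing by twofold or less.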